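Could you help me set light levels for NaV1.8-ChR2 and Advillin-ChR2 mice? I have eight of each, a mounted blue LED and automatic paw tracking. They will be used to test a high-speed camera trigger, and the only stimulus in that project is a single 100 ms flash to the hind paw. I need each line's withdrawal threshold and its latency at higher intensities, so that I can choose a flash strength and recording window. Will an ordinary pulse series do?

Brief pulses give useful measurements of withdrawal threshold and of how latency changes with intensity, so an ordinary series will do. Trouble arises when similar pulse responses are taken to mean that two lines process stimulation alike, because these lines separate sharply under slowly rising light. Your project uses only a 100 ms flash, and you will calibrate each line with that very flash. Neither a gradual approach to threshold nor prolonged activation of touch afferents occurs in it.

1. Run a short pilot to choose five intensities, from one that rarely evokes withdrawal to one that does so reliably. Settle the interval between trials at the same time.

2. Acclimate each mouse in its enclosure. Wait until the hind paw is stationary, then aim the mounted LED at it.

3. Deliver five 100 ms pulses at each of the five intensities. Record whether the paw withdraws on each trial.

4. Plot the fraction of withdrawals against intensity for each mouse, and read off the intensity that gives a 50% response. That is the animal's threshold.

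5. Give three pulses at each intensity step above threshold. Let your tracker measure the time from light onset to paw movement.

6. Calculate each mouse's median latency at each step, and plot latency against intensity for each line. Summarize thresholds and latencies across the eight animals, counting each mouse once.

7. For each line, pick the lowest intensity at which all the animals withdraw reliably. There is no need for the lines to share a setting, since the flash only has to produce a movement for your camera to capture.

Enter those two intensities in the LED controller, set the recording window to run from just before the flash until the withdrawals at those settings are complete, and begin testing the trigger.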